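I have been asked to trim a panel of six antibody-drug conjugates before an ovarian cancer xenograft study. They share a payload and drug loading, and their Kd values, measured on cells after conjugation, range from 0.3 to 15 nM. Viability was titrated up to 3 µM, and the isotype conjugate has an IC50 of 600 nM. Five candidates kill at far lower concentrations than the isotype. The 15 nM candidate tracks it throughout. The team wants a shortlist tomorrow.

The one failure is also my weakest binder, so I should ask whether the assay gave it a fair chance. Matching the isotype is uninformative when background killing occurs at concentrations too low for the antibody to engage its target. Under those conditions, a selectivity cutoff can remove a moderate binder that would have done very well in tumors.

Here the isotype IC50 is 600 nM, forty times the weakest Kd. Occupancy at that concentration is C/(C + Kd) = 600/615, or about 98%. Even at 60 nM it is 80%. This conjugate had a wide range in which it covered most of its target with little background killing, and it still added nothing. Low occupancy cannot explain that. Poor uptake or unproductive trafficking could, and either would count against it.

I will apply the usual comparison with isotype, drop that candidate, and shortlist the other five. They will go into the xenograft dose titration at equimolar doses, alongside the isotype conjugate.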